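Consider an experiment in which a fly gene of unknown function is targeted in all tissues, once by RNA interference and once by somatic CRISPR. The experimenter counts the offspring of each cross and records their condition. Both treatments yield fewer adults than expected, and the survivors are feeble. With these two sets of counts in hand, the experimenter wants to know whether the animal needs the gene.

Each treatment can harm a fly by two routes: loss of the target, or some other action of the reagent. Both routes can end in feebleness. Two matching outcomes therefore fit either one real requirement or two separate artifacts, and the counts cannot distinguish them.

To isolate the first route, remove the gene without the reagents. Sequence two independent germline null alleles, combine them, and score the same phenotype at the same temperature. Matching defects establish a requirement, ideally backed by rescue.

Healthy nulls leave two explanations: the reagents are toxic, or the nulls compensate. To isolate the second route, apply each reagent where no functional target remains. Count treated adults and siblings in nulls (a, b) and in wild type (c, d). Dividing the ratios gives

OR = ad/bc, with 95% limits exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)].

Compensation predicts restored survival in nulls and an OR above one. A persisting deficit indicates an artifact of that reagent, with an OR near one if the harm is unchanged. An interval spanning both predictions calls for more flies.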